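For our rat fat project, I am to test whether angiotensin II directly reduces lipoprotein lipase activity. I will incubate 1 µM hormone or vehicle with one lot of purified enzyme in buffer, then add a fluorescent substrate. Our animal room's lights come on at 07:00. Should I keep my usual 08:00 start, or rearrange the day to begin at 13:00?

An early start makes me think about history, because living samples can retain a physiological state that changes their later response. Perirenal fat from fed rats behaves that way. The hormone lowers its lipase mRNA after collection six hours past lights-on, but not after collection at lights-on, probably because of differing phospholipase C β4 levels.

That requires cells taken from an animal at a particular hour. My tubes contain no cells, signalling pathway or transcription, and the enzyme lot is the same all day. I will keep 08:00, run hormone and vehicle wells together with substrate blanks, and compare their initial rates.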